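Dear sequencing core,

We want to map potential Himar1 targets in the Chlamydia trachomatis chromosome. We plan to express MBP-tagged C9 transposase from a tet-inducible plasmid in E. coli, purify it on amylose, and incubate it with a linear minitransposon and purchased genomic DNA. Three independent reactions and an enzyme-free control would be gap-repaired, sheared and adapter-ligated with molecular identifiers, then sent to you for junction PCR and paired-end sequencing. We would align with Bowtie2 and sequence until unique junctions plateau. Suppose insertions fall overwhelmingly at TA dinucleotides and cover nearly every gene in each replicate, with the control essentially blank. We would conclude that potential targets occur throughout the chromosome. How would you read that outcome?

What would Himar1 need from this DNA that Chlamydia might not supply? Purified transposase needs accessible TA dinucleotides and suitable buffer, but no host factors. The chromosome is roughly a megabase and about 59 percent AT, so I'd roughly estimate tens of thousands of TA sites, with dozens in a typical gene. The organism's intracellular life, poor transformability and compacted elementary body chromatin hamper mutagenesis in living cells, but none of these carries over to purified DNA.

Purchased chlamydial DNA could contain host cell DNA and the native plasmid, and the enzyme preparation could bring some E. coli DNA. These would consume insertions and reads, but paired-end alignment should separate them from the chromosome, apart from a few conserved stretches such as ribosomal genes. They could hardly mimic coverage of nearly every gene.

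I also wonder about false junctions from mispriming or ligation of leftover transposon to sheared fragments. Those should appear in the enzyme-free control and would have no reason to fall overwhelmingly at TA. A blank control with strong TA specificity therefore points to real transposition. Amplification bias and local sequence preferences could distort site frequencies, but molecular identifiers, sequencing to a plateau and agreement among three reactions are ample for a claim about distribution.

Finally, insertions in nearly every gene would be suspicious in a library of living mutants, where disrupting essential genes removes cells. Here nothing has to survive, so essential genes should be hit like any others. The result would not show which insertions are tolerated or how efficiently transposition works inside Chlamydia, but your wording, potential targets, claims neither.

I would read that outcome as you do: potential Himar1 targets occur throughout the chromosome. I'm quite confident that the risk of an artefact producing this pattern is small, and I would go ahead as planned.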